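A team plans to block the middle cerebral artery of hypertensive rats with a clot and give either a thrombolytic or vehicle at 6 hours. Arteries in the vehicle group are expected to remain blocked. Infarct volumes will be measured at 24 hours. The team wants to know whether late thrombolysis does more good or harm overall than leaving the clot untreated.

What would a hasty result get wrong? Subtracting reflow damage would omit part of the treatment's effect.

When are reopened controls needed? They matter when isolating a drug's own toxicity. In male hypertensive rats, 6-hour snare release can give larger 24-hour infarcts than permanent occlusion, though labs differ, so check locally.

Which comparison fits here? The team wants the overall effect, which includes any harm from reflow. It should randomize, measure blind and compare treated rats directly with the occluded vehicle rats, as planned.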